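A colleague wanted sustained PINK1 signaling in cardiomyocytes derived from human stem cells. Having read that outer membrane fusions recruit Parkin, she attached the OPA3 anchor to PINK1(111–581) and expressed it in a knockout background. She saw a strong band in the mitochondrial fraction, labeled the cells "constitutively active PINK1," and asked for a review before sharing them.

The label is premature. Anchored PINK1 can be plentiful while phospho-ubiquitin and phospho-Parkin remain undetectable, with or without depolarization. The likely cause is that the anchor bypasses the TOM import complex, where activation normally occurs.

1. Reconsider the route, which matters most here. Wild type should activate upon depolarization, as should this fragment behind an HSP60, OTC or F1-ATPase beta presequence. Avoid presequence changes that weaken TOM binding. Also avoid using only PINK1 residues 1–34 as the leader, which gives import without activation.

2. Keep the present boundaries. The predicted helix at residues 111–135 packs against the C-terminal extension. Trimming it, or introducing C125G or Q126P, compromises activation.

3. Express the fusion at controlled levels in the knockout cardiomyocytes, beside wild type, kinase-inactive D384A and HSP60–PINK1(111–581). The last shows whether the fragment works when delivered through TOM. Apply vehicle or 10 µM CCCP, initially for three hours. Look for OPA1 cleavage to verify depolarization and basal PINK1 cleavage as evidence of import.

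4. Quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin individually. Divide each by a mitochondrial loading control, then by the corresponding value for depolarized wild type.

5. Interpret the lanes once the controls work. Her fusion will probably be abundant and uncleaved, without phospho-ubiquitin. A construct with normal accumulation and phospho-Ser228 but no phospho-ubiquitin may instead recognize substrate poorly. Weak accumulation with both phosphorylation signals missing suggests faulty catalysis or a damaged helix interface. On blue native PAGE, interface damage depletes the roughly 700 kDa PINK1–TOM complex more than D384A does.

She should let this test decide the label. Laboratories have had mixed results, and immunoblot evidence from a single anchor and cell background cannot exclude weak activity. Overexpression or feedback might account for the recruitment she read about. Should her fusion produce a signal, she should measure both recruitment and phosphorylation across a range of expression levels.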